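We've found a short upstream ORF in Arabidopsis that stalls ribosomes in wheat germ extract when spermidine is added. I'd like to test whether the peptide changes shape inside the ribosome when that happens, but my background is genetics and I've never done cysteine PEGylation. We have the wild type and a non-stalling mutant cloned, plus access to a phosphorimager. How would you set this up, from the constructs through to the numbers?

I'd run a single-cysteine accessibility scan, comparing wild type and mutant with and without spermidine. PEG-maleimide slows a peptide on a gel, but labels efficiently only near or beyond the tunnel exit, roughly 30 residues from the P site. Compaction pulls more residues into the protected region.

Map the stall by toeprinting, replace native cysteines with serine or alanine, and place single cysteines about 20, 25, 30, 35, 40 and 45 residues from the P site, with controls near 15 (buried) and 55 (exposed). A short peptide will need an unstructured N-terminal extension, ideally with extra methionines for signal. Check that these versions still stall. Transcribe capped RNA from PCR products ending at the stall's P-site codon, without a stop, so that even the mutant is held at the same position.

Translate 25 µL reactions with 35S-methionine for 20 to 30 minutes at 25 °C. Wheat germ mixes usually contain spermidine, so check your baseline. Pellet through 0.5 M sucrose, for about 30 minutes at 250,000 g in a small rotor, to remove DTT, which quenches maleimide. Resuspend in 20 mM HEPES pH 7.3, 100 mM potassium acetate and 5 mM magnesium acetate, maintaining each sample's spermidine throughout.

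Label with fresh 1 mM 5 kDa PEG-maleimide on ice, using a one to four hour pilot to find when labelling stops rising, then quench with 50 mM DTT. Include a no-PEG sample and one labelled in 1% SDS, which should reach about 80% or more. Run neutral Bis-Tris gels without boiling to preserve peptidyl-tRNA, identifying it with an RNase-treated lane.

From the phosphorimage, divide shifted peptidyl-tRNA by shifted plus unshifted, and plot against distance for three independent translations. Labelling outside the tunnel can plateau at different levels for different chains, so lower labelling alone needn't mean compaction. Divide each curve by its own plateau, for each construct and condition, and find where it crosses one half. A spermidine-dependent shift of that boundary towards longer distances in wild type alone supports compaction. No shift doesn't exclude a local rearrangement, for which cryo-EM is the better test. Start with the two controls to learn the assay before making the whole series.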